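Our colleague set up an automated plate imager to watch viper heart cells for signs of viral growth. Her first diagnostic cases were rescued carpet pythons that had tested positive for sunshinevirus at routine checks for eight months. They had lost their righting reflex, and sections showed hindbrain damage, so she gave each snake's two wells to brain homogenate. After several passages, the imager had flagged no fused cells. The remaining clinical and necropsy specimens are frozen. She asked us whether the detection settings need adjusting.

Most people would first lower the detection threshold and plate more brain. The specimen is the likelier problem, however, and qPCR of the supernatants will help show whether the imager missed anything. Months into this infection, the brain is the most consistently damaged organ but is a poor source of culturable virus. Shedding from the mouth and cloaca continues for months.

She should retrieve each snake's archived oral-cloacal swabs, rank them by qPCR, and give the first well to the highest load, even if that swab is an early one. The fluid should be vortexed, clarified and passed through a 0.45 µm filter, with antibacterial and antifungal agents in the medium to control remaining contamination. The second well should receive liver and kidney, pooled, homogenised and clarified.

She can then passage weekly alongside samples from uninfected snakes, let the imager look for syncytia, and confirm by supernatant qPCR. If both wells fail, another strong swab comes next. Her negative brain cultures do not exclude infection.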